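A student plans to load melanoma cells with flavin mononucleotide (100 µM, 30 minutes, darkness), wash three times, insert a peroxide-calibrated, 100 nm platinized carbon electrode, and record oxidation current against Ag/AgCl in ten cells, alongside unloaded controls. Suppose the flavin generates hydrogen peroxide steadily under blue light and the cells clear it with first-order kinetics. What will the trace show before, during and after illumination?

At an oxidising potential, the platinized tip reports the local concentration of peroxide, plus anything else it can oxidise. A tip this small consumes very little, so I can treat it as an observer. With steady production P and clearance constant k, the extra peroxide grows as (P/k)(1 − exp(−kt)) and decays as exp(−kt) once production stops. Diffusion across a cell takes roughly a tenth of a second, so it should hardly distort slower changes.

I wonder first whether piercing the cell could produce its own oxidant signal. It can, but a 100 nm tip makes a very small wound, and the membrane normally seals around it. I would expect a brief spike that settles. To mimic the response, injury would have to rise and fall with the lamp and spare the equally pierced unloaded cells, which is unlikely.

What else could follow the light? Native flavins, any melanin and the illuminated electrode could all contribute, but these also appear in unloaded controls. If the added flavin did nothing, the two groups would look alike. Photoreduced flavin could be oxidised directly at the tip and would escape that control, but in aerated cells oxygen rapidly reoxidises it, making peroxide. I would treat it as a modest qualification on the absolute calibration, with little reason to expect a different shape.

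So I expect an insertion transient followed by a low, steady dark baseline, similar in both groups. Under blue light, the oxidation current in loaded cells should climb quickly at first, then level off as clearance balances production, at an increment corresponding to P/k. When the light goes off, it should fall exponentially to baseline. The rise and fall should share a half-time of about 0.69/k, provided the recording is fast enough to resolve it. Unloaded cells should stay nearly flat or show a smaller response.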